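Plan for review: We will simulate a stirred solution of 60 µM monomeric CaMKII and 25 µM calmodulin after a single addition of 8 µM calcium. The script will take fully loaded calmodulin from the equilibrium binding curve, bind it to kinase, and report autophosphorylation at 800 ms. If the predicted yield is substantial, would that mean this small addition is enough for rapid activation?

When calcium is scarce and the readout this early, letting only equilibrium-calculated, fully loaded calmodulin bind can predict about 100 times more autophosphorylation than following each lobe kinetically. A substantial yield therefore would not establish rapid activation.

Rewrite the model with mass-action equations for zero, one or two ions per lobe, both free and kinase-bound. Conserve total calcium, and let partly loaded complexes phosphorylate at their slower rates. Base the conclusion on that version unless your script, run as planned, agrees with it at 800 ms.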